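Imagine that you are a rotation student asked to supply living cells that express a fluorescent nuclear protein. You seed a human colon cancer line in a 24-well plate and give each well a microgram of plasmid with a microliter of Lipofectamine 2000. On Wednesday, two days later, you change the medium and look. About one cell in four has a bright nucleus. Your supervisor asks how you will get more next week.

Most of you would adjust the lipid. But first, what went out with Wednesday's medium? Lipofection can switch on caspases, and in a vulnerable line you can lose upward of half the cells to apoptosis. You scored the survivors. Keeping serum and dropping antibiotics does not directly block those enzymes.

So block them, starting before you transfect. Make up the pan-caspase inhibitor Q-VD-OPh at 50 millimolar in DMSO. You could also use Z-VAD-FMK. You want 100 micromolar in 500 microliters of complete medium. Multiply those, divide by the stock's 50,000 micromolar, and you get one microliter. Add it, wait twenty minutes, and drop in your complexes.

Now, this is the part to remember: leave the inhibitor in. It stays until you read the plate or reach 48 hours, whichever happens first. If you feed the cells, it goes in the feed. After that, two washes and plain medium will do. You can end up with many more living cells, and a much greater share of them bright. We do not yet know why that share rises.

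How would you convince your supervisor? Run three wells with inhibitor, three with 0.2 percent DMSO, and untransfected wells beside them. Try 10 and 30 micromolar as well, and keep the lowest that works fully. Gather floating and attached cells, then measure dye exclusion and fluorescence. Your yield is all the cells, times the fraction alive, times the fraction of those that glow. Look for less cleaved PARP to confirm the mechanism.

You need that check because the evidence is slim. It does not establish benefits for primary cells, RNA, other reagents or long-term growth. If caspases are not killing your cells, expect little. Remember that rescued cells may be stressed, and if caspases are what you study, choose another approach.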